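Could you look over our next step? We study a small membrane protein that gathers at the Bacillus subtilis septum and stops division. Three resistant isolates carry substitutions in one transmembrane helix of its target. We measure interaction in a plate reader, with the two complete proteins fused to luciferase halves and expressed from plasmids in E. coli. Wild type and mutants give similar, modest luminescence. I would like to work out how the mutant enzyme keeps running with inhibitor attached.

Image the inhibitor in your resistant Bacillus cells before assuming it is attached. Like a two-hybrid assay, your reporter detects proximity between overproduced proteins in a foreign membrane, so its signal could survive a change that abolishes septal recruitment.

1. Make each allele the only copy, at the native locus. Add fluorescent inhibitor and a separate division marker, and count the fraction of rings containing inhibitor. Confirm by blot that the fusion is intact and similarly abundant.
2. Use truncations to find a stable piece of inhibitor that reaches the septum alone. It need not block division.
3. Repeat the luminescence assay with that piece against every target, keeping the complete inhibitor on the same plate. Trimming may remove contacts that hide a defect, although that explanation is unproven.
4. Confirm any difference by co-immunoprecipitation from Bacillus, and measure cell length without inhibitor.

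Empty rings, weaker segment binding and normal length would support impaired recruitment. If the inhibitor still arrives, or the cells are short, pursue activation or tolerance.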